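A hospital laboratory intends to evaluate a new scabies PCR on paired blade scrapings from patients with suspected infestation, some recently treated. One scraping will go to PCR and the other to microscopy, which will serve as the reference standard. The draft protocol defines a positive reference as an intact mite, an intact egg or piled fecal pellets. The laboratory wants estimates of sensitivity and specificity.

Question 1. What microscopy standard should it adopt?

Accept predefined mite and eggshell fragments as positive, recording each separately from intact mites, intact eggs and pellets. Read blind to PCR, and get a second opinion on slivers and scraps.

Question 2. How could the draft distort the evaluation?

About a third of human blade scrapings with scabies material hold fragments without an intact mite or egg. My own view is that these are mostly cut mites and hatched shells. Unless pellets are present too, the draft calls such slides negative. A correct detection of mite DNA then counts as a false positive, lowering apparent specificity, and these patients also drop out of the sensitivity calculation.

Question 3. How should the laboratory settle on its final analysis?

Its readers may already count obvious pieces, so it should have consecutive slides reread blind, negatives included, covering 30 to 50 routine positives. Treated patients should be listed apart, as fragments alone do not demonstrate live infestation. If two readers agree on fragments in routine negatives, it should report PCR performance against both definitions. If not, it should use its routine reading.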